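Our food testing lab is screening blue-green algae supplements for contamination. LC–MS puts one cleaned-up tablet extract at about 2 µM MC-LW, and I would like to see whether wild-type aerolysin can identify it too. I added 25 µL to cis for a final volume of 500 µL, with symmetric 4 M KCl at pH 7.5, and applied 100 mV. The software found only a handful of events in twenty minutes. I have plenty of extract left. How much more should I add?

Your chamber already holds 100 nM MC-LW, four times the recommended ceiling. Aerolysin traps this congener efficiently, and even 50 nM can cause two-step blockades that fail to release, particularly at low voltage. Your pore may have been occupied for much of the run, in which case more extract would make matters worse.

Open the raw trace and look for long stretches below the open-pore current. Then start with a fresh chamber, using 5 µL of extract in 500 µL to give 20 nM. Raise the voltage to 160 mV to shorten each stay. If steps or sticking persist, halve the concentration. Once events have one level and clear fully, accept a slow rate and keep recording until you have over 500 from at least three pores.

Calculate blockade as 100 × (open current − blocked current)/open current, and compare its Gaussian peak with a 20 nM standard at 160 mV. Confirm by spiking, keeping total MC-LW at or below 25 nM. Performance in tablet extracts is not established, so include an extraction blank and a dilution series.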